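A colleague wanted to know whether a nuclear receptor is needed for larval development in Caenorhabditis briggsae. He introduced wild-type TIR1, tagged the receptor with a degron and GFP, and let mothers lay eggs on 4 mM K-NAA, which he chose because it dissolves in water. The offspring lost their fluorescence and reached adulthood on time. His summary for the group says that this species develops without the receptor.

The summary goes beyond the experiment, which tested just one auxin. In C. elegans, IAA and K-NAA can differ as sharply as larval arrest versus growth to adulthood for the same tagged protein. Neither always has the greater effect, and GFP disappearance does not identify the one that will. That knowledge rests on few targets and may not transfer to C. briggsae, so he should check directly.

He should repeat the egg lay on 4 mM K-NAA and plain medium, adding separate plates of 4 mM IAA and an equal-ethanol control. His TIR1-only line belongs on all four, because this species' tolerance needs establishing too. For each condition, he should record the stages of at least 100 synchronized offspring daily for four days. He should also inspect adult gonads, which can be abnormal without any arrest, and image several tissues after two hours or more of exposure.

Consistent arrest on IAA with healthy controls would overturn his conclusion. Normal development with confirmed depletion on both would justify "no requirement detected." His stronger claim calls for a null allele.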